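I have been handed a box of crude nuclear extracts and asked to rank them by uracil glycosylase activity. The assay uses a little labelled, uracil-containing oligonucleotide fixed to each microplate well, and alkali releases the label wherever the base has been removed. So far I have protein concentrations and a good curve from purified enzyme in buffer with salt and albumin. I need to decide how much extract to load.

My instinct is to load plenty, but extract also brings DNA-binding proteins, and my substrate would be almost the only DNA available. They would probably cover it. I should expect weak cleavage that gets worse above roughly 0.5 µg per well, whatever the purified enzyme does. I can't count on salt or albumin to prevent that.

So I'll put 1 µg/ml herring sperm DNA into every sample and standard from the first plate. At my highest extract load, I'll titrate it and keep the lowest concentration that gives maximal cleavage without shifting the standards.

Then I'll fit the standards' retained signal to y = A·exp(−Bx) + C and calculate activity as x = −ln[(y − C)/A]/B, staying off the plateau. I'll rank extracts only at dilutions where activity is proportional to protein, with lesion-free wells remaining intact.

That threshold rests on limited evidence, so I want my own check. I'll follow extract with excess purified glycosylase before the alkali. Less cleavage than in wells that never saw extract would suggest that some substrate is still covered.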